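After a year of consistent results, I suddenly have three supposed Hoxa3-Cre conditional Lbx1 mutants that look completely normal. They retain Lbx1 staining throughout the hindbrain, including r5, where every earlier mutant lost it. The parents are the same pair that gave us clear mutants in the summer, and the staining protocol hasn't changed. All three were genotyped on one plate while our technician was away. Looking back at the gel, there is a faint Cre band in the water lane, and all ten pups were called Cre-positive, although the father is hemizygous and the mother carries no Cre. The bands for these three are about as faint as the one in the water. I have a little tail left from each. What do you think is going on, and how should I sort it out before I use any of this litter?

These three are most likely Cre-negative pups miscalled because of PCR contamination. Their bands match the water lane, their Lbx1 is intact, and a hemizygous father should give ten positives out of ten only about once in a thousand litters. Treat every call from that plate as unverified.

1. Re-extract all ten pups if you can, using a clean blade for each and saving half of the remaining tail. The old lysates may themselves be contaminated.

2. Use fresh water, master mix and primer dilutions, with filter tips, away from where you handle PCR products. Wipe the bench and pipettes with 10% bleach, since ethanol won't destroy DNA.

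3. Run the Cre PCR for about 30 cycles with an internal control amplicon, so that a failed reaction can't pass as a negative. Include the father, the mother, an extraction blank and water. Repeat the Lbx1 genotyping too.

4. Score the gel blind to the staining, and accept it only if the blanks and the mother show no Cre band. I expect your three to be negative, with about half the litter giving strong bands like the father's.

If the water still shows a band, switch to primers that amplify a different part of Cre or are specific to your driver, which sidesteps carryover of the old product. If the tail runs out, spare brain tissue will do, although fixed material works best with short amplicons.

Should any of the three prove Cre-positive, check for a wild-type Lbx1 allele or a mix-up between tails and brains. Only then would I look for failed recombination, using a deleted-allele PCR on r5 tissue.

Once the genotypes are clean, the litter is fine to use, and confirmed Cre-negative pups can serve as littermate controls. Recheck anything else genotyped with those reagents while your technician was away, especially animals kept for breeding.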